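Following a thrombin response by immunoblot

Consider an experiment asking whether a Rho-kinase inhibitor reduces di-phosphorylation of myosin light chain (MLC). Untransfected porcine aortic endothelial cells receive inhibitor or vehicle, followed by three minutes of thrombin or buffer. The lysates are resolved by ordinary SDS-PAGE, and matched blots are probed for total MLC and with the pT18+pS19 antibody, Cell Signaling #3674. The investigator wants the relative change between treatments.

The usual normalized band comparison is appropriate here. Choose exposures within the linear range, subtract local background, and divide each sample's #3674 signal by its total-MLC signal. Express that ratio relative to the sample given vehicle and thrombin in the same experiment, and summarize across independent cultures. A lower ratio with inhibitor indicates less di-phosphorylated MLC.

This reading depends on which forms of MLC the sample contains. When cells express the S19A mutant, #3674 also binds that protein phosphorylated at T18 alone, and its band cannot be read as di-phosphorylation. These cells, however, are untransfected and contain only native MLC. Their singly phosphorylated protein mostly carries its phosphate on S19, and in such lysates the antibody recognizes only the doubly phosphorylated form. The comparison therefore needs no mutant panel or additional separation.

Use the buffer-treated samples to confirm that thrombin raised the signal, and report the inhibitor's effect as a fold change. The ratio does not give the percentage of MLC modified, because the two antibodies produce different amounts of signal per molecule.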